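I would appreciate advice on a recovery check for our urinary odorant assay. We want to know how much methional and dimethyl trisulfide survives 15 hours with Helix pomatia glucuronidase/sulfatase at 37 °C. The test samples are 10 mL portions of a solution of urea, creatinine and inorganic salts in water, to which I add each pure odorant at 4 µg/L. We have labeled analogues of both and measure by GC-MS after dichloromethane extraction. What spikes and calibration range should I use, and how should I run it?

You can match the spikes to the amounts you added. Larger spikes are needed when real urine is digested, because treatment can release or form ten or more times the original amount of these odorants from unidentified precursors. Your samples contain only urea, creatinine, salts and the free compounds. The urinary precursors are absent, so the ordinary calculation is right.

1. Multiply concentration by sample volume. At 4 µg/L in 10 mL, you need 40 ng of each labeled analogue. One mixture will serve for incubated and unincubated samples.

2. Prepare calibrators at analyte-to-standard ratios between 1:5 and 5:1. With that spike, they cover 0.8 to 20 µg/L in the original solution.

3. Mix replicate 10 mL portions with 10 mL of acetate buffer at pH 5 and 0.2 mL of enzyme containing at least 100,000 units/mL. Seal them well and hold them at 37 °C for 15 hours.

4. Include your normal reagent blank of enzyme in buffered water. Also incubate a set without enzyme, which will show whether any loss comes simply from warmth and time.

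5. Add the labeled standards when the vessels have cooled. If they went in beforehand, they would be lost alongside the analytes and conceal the loss you want to measure. Spike freshly prepared, unincubated portions at the same time as your reference.

6. Stir everything with dichloromethane for 30 minutes, carry out solvent-assisted flavor evaporation, and run the GC-MS. Confirm that both analyte peaks and both standard peaks are free of interference.

7. Calculate percent recovery as 100 × blank-corrected incubated concentration ÷ unincubated concentration. If losses take a sample below the lowest calibrator, repeat it with less standard.

Report the result as recovery of the free odorants through incubation in this defined solution.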